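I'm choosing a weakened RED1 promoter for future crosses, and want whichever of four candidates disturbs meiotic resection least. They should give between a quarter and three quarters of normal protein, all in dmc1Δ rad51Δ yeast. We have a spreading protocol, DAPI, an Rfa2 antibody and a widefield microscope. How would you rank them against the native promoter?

You would be ranking by an indirect signal, so consider what falls inside the measuring boundary. Anything included with the target is booked as more target. Calipers on a small mouse cheek tumor, for instance, also span normal muscle, and can report a sizeable growth when almost none exists.

An outline around a spread nucleus similarly takes in large RPA clumps in DAPI-poor regions. These don't require resection, and they turn up more often with less Red1. Your weaker promoters could thus seem to increase resection more than they do, costing you a usable candidate.

Whole-nucleus Rfa2 is therefore unsafe for this ranking. Use a hotspot Southern blot, comparing the downward smear of break fragments and the bands above the parental fragment that long tracts produce. Express those bands as a fraction of lane signal, minus the time-zero value. For supporting images, score clumps apart from chromosomal foci and tracks, and give each promoter a rad50S control, which makes breaks but leaves them unresected.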